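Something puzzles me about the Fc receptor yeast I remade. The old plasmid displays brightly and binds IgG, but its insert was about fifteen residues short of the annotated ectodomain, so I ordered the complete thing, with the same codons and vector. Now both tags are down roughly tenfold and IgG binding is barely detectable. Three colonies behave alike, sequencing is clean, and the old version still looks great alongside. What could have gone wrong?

Most likely nothing went wrong with the cloning, and the extra fifteen residues are themselves the problem. Annotated ectodomains usually just span the gap between a predicted signal peptide and transmembrane helix, so they can include sequence outside the fold that yeast secretes badly. Losing both tags suggests that the fusion is being retained or degraded inside the cell, and the lower display could explain much of the lost IgG binding.

Look at what you added. My first suspect is a hydrophobic stretch, either just before the transmembrane helix or a remnant of the signal peptide. Even a dozen or so largely hydrophobic residues can dim both tags and nearly abolish binding, probably by making the whole fusion aggregate. If they lie outside the fold, you can simply trim them, and a nearby exon junction is a good candidate cut point. Next is an unpaired cysteine, which can scramble the Ig domain disulfides or the linkage of Aga2p to Aga1p. Change it to serine if it has no native partner. Third is a protease-sensitive stalk, particularly one with a Lys-Arg or Arg-Arg site for Kex2. Cleavage usually spares the tag on the anchor side, so this fits less well, unless both tags lie beyond the cut.

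If you only need IgG binding, I would go back to the old construct. The classical Fc gamma receptors bind through the second Ig domain and its junction with the first, so the stalk is generally dispensable. Check against a structure or AlphaFold model that the short version contains complete domains, and carry on with it.

If you need those residues, perhaps for an epitope, make versions with five and ten of them restored, plus a point mutant of any suspect residue. If you extended both ends, test each separately. Induce them alongside both existing constructs at 20°C for 24 to 48 hours, and compare IgG binding at matched tag intensity. Similar binding there means that the problem is just display level, while weaker binding suggests misfolding or obstruction.

Should the full length remain poor, try fusing Aga2p to the other end, then move to HEK293 cells, which are more likely to tolerate the native stalk.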